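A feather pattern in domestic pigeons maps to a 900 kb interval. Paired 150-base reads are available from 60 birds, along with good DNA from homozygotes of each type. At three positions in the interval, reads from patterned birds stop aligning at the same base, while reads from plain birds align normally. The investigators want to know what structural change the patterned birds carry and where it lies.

Suppose patterned birds carry a segment at site A that the reference lacks, and that it includes a short repeat also present at an intact site B.

Reads from that segment have no correct destination. The aligner may place their repeat portion at B and clip the rest. Similarity always ends at the same base, so the cluster is sharp. Only carriers supply those reads, so it follows the trait. A true breakpoint has both properties too, which means that joining clusters can invent a rearrangement.

The explanations differ in what lies between each site's flanks. Therefore, run long-range PCR across all three sites from cleanly aligned flanks, allow for oversized products, and sequence with long reads. Compare homozygotes, since shorter alleles can outcompete longer ones. B will match the reference, whereas A will reveal the segment.

It also follows that supplying the correct destination should draw the stray reads back. Insert the polished allele into the reference, adjust its junctions until carrier reads cross unclipped, and remap every bird. All three carrier clusters should disappear, and plain birds should show a deletion. Anything left suggests faulty assembly or a second variant.

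This argument shows that misplacement is possible, without saying how common it is.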